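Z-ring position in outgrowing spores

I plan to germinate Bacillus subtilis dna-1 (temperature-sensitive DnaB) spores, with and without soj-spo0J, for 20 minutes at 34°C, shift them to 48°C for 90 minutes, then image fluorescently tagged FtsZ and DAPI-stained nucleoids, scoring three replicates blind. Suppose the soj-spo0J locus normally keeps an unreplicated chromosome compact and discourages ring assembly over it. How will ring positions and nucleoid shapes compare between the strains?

The deletion strain should have more midcell Z rings and more extended nucleoids. With soj-spo0J intact, most cells should contain one compact, roughly central nucleoid, with the ring off to one side. Without it, more nucleoids should look spread out or lobed, and more rings should form centrally, over the DNA or a thinner region of it. Expect a partial shift, with some rings still off-centre.

Spores start with a completed chromosome, and the shift to 48°C inactivates DnaB before most begin their first round of replication. The cells keep elongating while that chromosome occupies the middle. On your assumption, deleting the locus both loosens the chromosome and weakens its inhibition of ring assembly. Noc is still present, so some nucleoid occlusion should remain.

Could the deletion instead let replication slip through, since Soj and Spo0J regulate initiation? That would require a substantial fraction of deletion cells either to initiate before the shift or to bypass DnaB afterwards. Both are unlikely here. Twenty minutes at 34°C is largely spent germinating and restarting metabolism. Soj also acts on DnaA, whereas DnaB is needed at the later step of helicase loading, so altering DnaA activity does not remove the block. An occasional escaping cell would barely move the overall distribution, and the strains should differ mainly in how they organise an unreplicated chromosome and place a ring around it.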